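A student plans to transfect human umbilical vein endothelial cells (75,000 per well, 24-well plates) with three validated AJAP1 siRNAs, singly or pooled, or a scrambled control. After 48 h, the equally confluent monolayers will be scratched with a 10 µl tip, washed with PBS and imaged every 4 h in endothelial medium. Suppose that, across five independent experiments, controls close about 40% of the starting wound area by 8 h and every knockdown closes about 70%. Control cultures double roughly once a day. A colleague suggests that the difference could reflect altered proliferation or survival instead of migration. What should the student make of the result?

Consider what a cell at the wound edge experiences. It has been sitting in a confluent, largely contact-inhibited sheet when its neighbor is torn away. Within minutes it begins to protrude, and it soon crawls into the gap. Re-entering the cell cycle and reaching mitosis generally takes longer than your eight hours.

Even with unrestrained daily doubling, control numbers would rise only about 26% in that time. For cell number to explain 1.75 times as much closure, knockdown cells would need to divide several times faster. Even doubling every 12 hours would give only about 26% more cells than the controls, mostly far from the edge.

Survival is no better an explanation. Both monolayers start equally confluent and get the same scratch and wash, so controls would have to die in substantial numbers during imaging, which would show as rounding, detachment and holes. Any growth difference over the preceding 48 hours has likewise left no difference in starting coverage.

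You can reasonably read this as faster migration into the wound after AJAP1 knockdown, with agreement among three siRNAs making an off-target effect unlikely. Report the eight-hour result that way. A proliferation block isn't needed to support it.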